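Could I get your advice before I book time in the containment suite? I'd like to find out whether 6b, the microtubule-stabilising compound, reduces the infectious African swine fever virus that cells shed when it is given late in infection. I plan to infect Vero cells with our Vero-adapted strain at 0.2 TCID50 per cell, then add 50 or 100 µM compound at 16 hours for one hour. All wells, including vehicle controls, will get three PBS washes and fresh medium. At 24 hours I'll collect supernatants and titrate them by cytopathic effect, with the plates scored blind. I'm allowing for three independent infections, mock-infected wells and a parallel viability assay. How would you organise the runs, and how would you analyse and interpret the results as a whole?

By 16 hours, viral factories are established and progeny are moving outward along microtubules. Washing at 17 hours removes earlier output, so the harvest mainly measures virus shed over the next seven hours, with little contribution from a second cycle.

A lower titre could reflect fewer particles or less infectious ones. That distinction matters for claiming a release block, but either means less infectious virus shed, which is the question asked.

Carried-over compound could suppress the titration. However, three washes at roughly twentyfold each reduce 100 µM to about 10 nM. Efflux from cells may add more, but endpoint dilution reduces it much further, making interference unlikely. Supernatant from treated, uninfected wells mixed with control virus would confirm this. Conversely, washout could allow recovery, so a negative result would apply only to this one-hour pulse.

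The design is sound as planned. Run three infections on separate days, each containing both doses, matched vehicle, mocks and viability wells on the same treatment schedule. Titrate each run's coded samples together, and book enough time for roughly a week of cytopathic effect development. Calculate log10 TCID50 per mL and analyse with run as a block, comparing each dose with vehicle by Dunnett's test and reporting fold reductions with confidence intervals. Differences below roughly 0.5 log will be difficult to resolve. A consistent fall with preserved viability and intact monolayers, especially if greater at 100 µM, would show that late 6b treatment reduces infectious virus shed. Attributing it specifically to egress would additionally require cell-associated titres and extracellular genome counts.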